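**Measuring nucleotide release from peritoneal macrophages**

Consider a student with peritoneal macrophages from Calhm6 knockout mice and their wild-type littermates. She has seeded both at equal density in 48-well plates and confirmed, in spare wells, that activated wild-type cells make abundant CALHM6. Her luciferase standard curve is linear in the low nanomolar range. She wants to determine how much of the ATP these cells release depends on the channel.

CALHM6-dependent ATP builds up slowly during activation, probably as intracellular protein is recruited to the surface. Brief calcium withdrawal, which opens CALHM1, consequently reveals nothing even when CALHM6 is plentiful.

The student should keep her cells in normal calcium-containing medium for three undisturbed hours at 37°C with 50 µg/ml poly(I:C) and 100 ng/ml LPS. Every well, including unstimulated controls, needs 1 mM ARL 67156 throughout to protect released ATP. The wild-type increase in supernatant ATP minus the knockout increase answers her question. Since the timing is not an established optimum, a time course is worthwhile.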